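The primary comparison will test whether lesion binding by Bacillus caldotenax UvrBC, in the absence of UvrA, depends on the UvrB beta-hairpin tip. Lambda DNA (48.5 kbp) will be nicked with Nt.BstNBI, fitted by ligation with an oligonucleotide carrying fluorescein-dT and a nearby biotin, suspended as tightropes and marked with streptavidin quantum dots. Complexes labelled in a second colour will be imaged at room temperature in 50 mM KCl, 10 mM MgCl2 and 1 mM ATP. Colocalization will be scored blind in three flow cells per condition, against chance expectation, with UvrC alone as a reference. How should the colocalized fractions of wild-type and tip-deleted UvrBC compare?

Let's follow the lesion from the oligonucleotide to the score. If the oligonucleotide never inserts, that DNA has no biotin and no marker, so it drops out. If it anneals but ligates incompletely, we get a marked lesion beside a nick, which might attract UvrBC by itself. To explain the result, such defects would have to be common and account for most of the binding at the marker. Ligase seals matched nicks efficiently, and the enzyme also nicks lambda at dozens of unmarked sites, so generally poor sealing would tend to draw protein elsewhere. I would expect a minor contribution.

Next we attach the quantum dot. Could the biotin and dot look like damage? UvrB recognises many bulky adducts, so they could contribute, and a biotin-only insert would measure that along with any junction effect. But recognising such an adduct should also involve the hairpin, so this affects which modification we credit more than the direction of our comparison.

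Then we add protein. With magnesium and ATP, UvrBC could in principle incise and release the marked fragment, selectively removing wild-type successes. However, these are thermophile proteins at room temperature, without UvrA to load them, and incision does not by itself release the fragment promptly. Substantial loss is unlikely, and we would see markers disappearing.

That leaves recognition itself. The hairpin inserts between the DNA strands and is central to verifying damage and holding UvrB there. Removing its tip should spare association with UvrC, which can still bring the complex onto DNA, while weakening retention at the lesion.

So we expect wild-type UvrBC to colocalize clearly above chance, and tip-deleted UvrBC to give a substantially lower fraction, near UvrC alone and the chance level. Mutant complexes still bound elsewhere on the tightropes would show that the loss is in targeting.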